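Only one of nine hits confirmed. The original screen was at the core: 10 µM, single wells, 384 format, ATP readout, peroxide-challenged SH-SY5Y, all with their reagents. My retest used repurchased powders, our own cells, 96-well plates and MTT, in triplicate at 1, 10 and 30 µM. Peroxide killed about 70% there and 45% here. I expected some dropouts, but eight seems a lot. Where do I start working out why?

My best bet is that most were never real, since one in nine isn't unusual for single-well hits. However, your retest changed enough to lose a true hit or two. I'd consider the causes in this order:

- Chance or plate position produced the hits. Ask the core for raw data and maps, and look for hits on edges, along dispensing stripes or on plates with Z′ well below 0.5. Those barely three standard deviations above peroxide controls are the likeliest noise.
- Your assay misses modest protection. Rescuing a fifth of the dying cells takes viability from 30% to 44% there, but only from 55% to 64% here, which MTT scatter can hide. Titrate fresh peroxide to 70% killing, and match their cells per area, pretreatment time, serum and pyruvate, which destroys peroxide. Ask about their base medium and supplements too, since low-serum DMEM may hide protection that shows in Neurobasal-A with antioxidant-free B27. Retitrate the peroxide if you switch.
- The powders differ from the library samples. Old DMSO stocks can contain active breakdown products, metals or the wrong compound. Request LC-MS on the originals, and check that your powders dissolved fully.
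- The readouts disagree. Compounds can preserve ATP without restoring MTT reduction, so count surviving cells to settle any conflict.

Start with the raw data, which costs an afternoon. Then ask the core to run library stock and your powder side by side for all nine, under the original conditions. Use 1, 10 and 30 µM in quadruplicate, scattered across interior wells, with vehicle controls and catalase as a positive control. That fits on one plate, and a second without peroxide will reveal toxicity or growth effects.

If neither sample works, drop the compound. If only the library stock works, suspect the material. If both work, the difference lies in your assay, so take home their cells and medium and compare them with yours, reading ATP and MTT on parallel plates. If the core has no slot, do that comparison first.

Meanwhile, check your confirmed hit with MTT in cell-free wells, because antioxidants can reduce the dye directly and exaggerate rescue.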